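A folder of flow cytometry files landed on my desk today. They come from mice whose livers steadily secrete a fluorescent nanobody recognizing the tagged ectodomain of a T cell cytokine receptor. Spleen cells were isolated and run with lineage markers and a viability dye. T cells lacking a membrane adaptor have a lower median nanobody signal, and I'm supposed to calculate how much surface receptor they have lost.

I can't calculate that yet. The cytometer adds up light from the entire cell, including nanobody swallowed with receptor while still in the mouse. That store can outshine the membrane despite quenching and breakdown, so poor endocytosis alone could lower the median.

I'll image wild-type cells with an endosome marker and compare summed vesicle fluorescence with rim fluorescence. If vesicles dominate and mutants have fewer, I'll suspect reduced uptake. For the surface number, I'll stain both genotypes on ice with a differently colored antibody that doesn't compete with the nanobody.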